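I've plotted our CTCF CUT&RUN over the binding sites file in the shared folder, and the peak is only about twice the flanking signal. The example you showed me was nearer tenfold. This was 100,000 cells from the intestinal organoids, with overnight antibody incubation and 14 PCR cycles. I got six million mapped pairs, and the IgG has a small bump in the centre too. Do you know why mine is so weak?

My first suspect is the sites file, since motif-only or other-tissue lists include unbound sites that dilute the average. Six million pairs and 14 cycles are reasonable, and a small IgG bump is normal at accessible DNA.

Make a signal-sorted heatmap, then replot over strong, motif-centred CTCF sites shared across tissues.

- If enrichment jumps, your experiment worked. Use sites from intestinal cells.
- If it stays low, try fragments under 120 bp and match the example's processing, since nucleosomal fragments and wide bins flatten peaks.
- If it is still weak, suspect damaged cells or poor antibody access. Remove Matrigel thoroughly, dissociate gently, aim for 90% viability, titrate digitonin and digest for 30 minutes at 0°C.

Include H3K4me3 in any repeat. If only that works, change the CTCF antibody.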